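Aldolase drains out of malaria parasites treated with the drug KAE609 and a detergent, supposedly showing that the cytosol has gone. But I read that other cytosolic proteins can stay behind until the dose is raised, and so get assigned to organelles. Nobody knows why they differ.

My other reading concerned touch in rats. Filaments designed for paws stop at about 15 g, whereas the chin of a feeding rat often needs more before it withdraws. It would seem numb. Both methods take their strength from something easily moved, and miss whatever has a higher threshold.

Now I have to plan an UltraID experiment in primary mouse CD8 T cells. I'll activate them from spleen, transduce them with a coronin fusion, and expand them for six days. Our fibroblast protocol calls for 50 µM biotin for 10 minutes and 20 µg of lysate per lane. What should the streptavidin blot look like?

That pulse owes its reputation to other cells. Fibroblasts are my aldolase, or my paw, and the T cells may need far more. I could see only the naturally biotinylated carboxylases and blame a sound construct.

In expanded human T cells, this pulse can leave labeling undetectable, possibly because the cells' own demand for biotin competes. They can need hours as well as a higher dose, which neither analogy would have told me. Whether mouse cells follow suit I must check.

I'll begin from the human working conditions, 500 µM for 16 hours in ordinary biotin-containing medium, and run both concentrations at 2 and 16 hours. I'll keep the gentlest combination that beats the no-added-biotin lane, looks different from GFP-UltraID and leaves viability and CD69 unchanged.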